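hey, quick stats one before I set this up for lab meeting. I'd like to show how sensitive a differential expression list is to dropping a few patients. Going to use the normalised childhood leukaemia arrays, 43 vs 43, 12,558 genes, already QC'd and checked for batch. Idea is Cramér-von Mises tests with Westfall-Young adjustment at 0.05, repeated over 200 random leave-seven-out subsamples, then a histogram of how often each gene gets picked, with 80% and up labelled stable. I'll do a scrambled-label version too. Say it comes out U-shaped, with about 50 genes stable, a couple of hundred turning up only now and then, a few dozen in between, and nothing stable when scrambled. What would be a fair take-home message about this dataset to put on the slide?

My first question is whether 200 subsamples can represent the enormous number possible. Precision depends on the number of random draws, though, and hardly at all on the fraction covered. For a gene picked 80% of the time, the standard error is about 2.8 percentage points. Genes between roughly 74% and 86% could change labels on a rerun, but an occasional gene would need an implausibly large error to become stable. The count might shift by a handful, and the U shape would survive.

I also wonder how much "stable" promises. The subsamples share most of their patients, so this measures sensitivity to small deletions within this cohort, which is exactly what you want to show. It doesn't estimate replication in new patients. Nor are the occasional genes necessarily false: Westfall-Young is strict, and dropping patients costs some power, so real differences near the cutoff will flicker in and out. Finding nothing stable after scrambling is what I'd expect with family-wise error control, and is a useful sanity check.

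For the slide, I'd write: "About 50 genes form a stable core, selected in at least 80% of leave-seven-out subsamples. Beyond that core, the list depends on which patients are included: a few dozen genes come and go, and about 200 appear only occasionally. No genes were stable with scrambled labels." I'd add aloud that a single significant-gene list hides this difference, and that the core is the sensible place to start follow-up.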